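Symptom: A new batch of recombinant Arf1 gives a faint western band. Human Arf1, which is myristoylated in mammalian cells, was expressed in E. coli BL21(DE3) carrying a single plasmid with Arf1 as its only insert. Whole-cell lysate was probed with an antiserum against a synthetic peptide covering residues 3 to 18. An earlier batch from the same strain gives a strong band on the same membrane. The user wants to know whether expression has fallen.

Likely cause: The new batch contains less Arf1, provided that loading and transfer were even.

Sera against unmodified N-terminal peptides can miss a protein once its Gly2 carries myristate. That matters in eukaryotic cells and in bacteria supplied with N-myristoyltransferase. E. coli has no such enzyme of its own, and this plasmid does not supply one. Both batches are therefore unmyristoylated, and their bands can be compared directly.

Action: Check the membrane with a total-protein stain, and repeat the blot if the new lane is underloaded or poorly transferred. Otherwise, run twofold dilutions of both lysates side by side. Using bands in the linear range, subtract background and divide each signal by the total protein in its lane. The new value divided by the old value gives relative expression.

If the drop persists, start again from a fresh transformant with fresh antibiotic and inducer, and check the culture density at induction. There is no reason to change the antibody or calibrate it against a myristoylated standard.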